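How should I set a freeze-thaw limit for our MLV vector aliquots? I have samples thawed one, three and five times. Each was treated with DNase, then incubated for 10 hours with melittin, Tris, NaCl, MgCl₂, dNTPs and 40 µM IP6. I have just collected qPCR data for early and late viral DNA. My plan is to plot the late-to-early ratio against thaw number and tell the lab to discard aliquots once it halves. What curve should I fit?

Repeat the incubations before fitting anything, because your mix has no ribonucleotides. With only IP6 and dNTPs, permeabilized MLV makes little DNA, and long products are especially scarce. Even undamaged aliquots could give a late signal near background, so your limit could rest on noise.

Add neutralized ATP to 6.7 mM final. Use it in 25 mM Tris at pH 7.4, 75 mM NaCl, 3.3 mM MgCl₂, 40 µM IP6 and 6.25 µg/mL melittin, with 52 µM dATP, 60 µM dCTP, 46 µM dGTP and 80 µM dTTP. CTP at 6.7 mM also serves. GTP, UTP or extra IP6 will stabilize cores but will not bring back full synthesis.

Try your least-thawed sample first, with and without ATP, since the evidence for this requirement comes from one buffer system. Incubate for 10 hours at 37 °C, column-purify the DNA, and confirm that late products stand well above a no-dNTP control. Then rerun the series in replicate, normalize each ratio to the single-thaw value, and interpolate where it halves, if it does.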